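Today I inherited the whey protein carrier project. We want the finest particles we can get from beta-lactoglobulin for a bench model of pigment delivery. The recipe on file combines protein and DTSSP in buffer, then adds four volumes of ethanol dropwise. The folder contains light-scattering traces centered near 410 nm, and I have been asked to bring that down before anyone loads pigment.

My first instinct is extra crosslinker, but during ethanol addition more DTSSP can mean larger particles, probably because neighboring clusters get joined. I will form them without it, spin them down and sonicate them into PBS. Then I will fix with 5 mM DTSSP for an hour at 4 °C and quench with Tris.

I cannot assume whey protein follows this pattern, so I will compare diameters and recovery against the filed recipe. If my unfixed cores dissolve, I will put back just enough early DTSSP to keep them intact.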